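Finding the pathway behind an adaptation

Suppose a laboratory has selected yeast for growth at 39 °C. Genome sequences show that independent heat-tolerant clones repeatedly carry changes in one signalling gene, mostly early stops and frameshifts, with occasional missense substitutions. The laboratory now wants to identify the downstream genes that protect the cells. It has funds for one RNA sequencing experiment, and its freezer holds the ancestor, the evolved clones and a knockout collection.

Such data arise because selection keeps whichever changes improve growth, possibly including truncations that retain some activity. A complete deletion often behaves similarly, but it could be heat sensitive, even while shifting pathway reporters in the same direction. Profiling it would then explain the wrong phenotype. Before extracting RNA, recreate several exact mutations, both truncating and missense, at the ancestral locus. Compare tenfold dilutions with the ancestor, evolved clones and deletion on the selection medium at 39 °C and at normal temperature. Profile the reconstructions that match their evolved clones against the ancestor, keeping the deletion as an optional comparison.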